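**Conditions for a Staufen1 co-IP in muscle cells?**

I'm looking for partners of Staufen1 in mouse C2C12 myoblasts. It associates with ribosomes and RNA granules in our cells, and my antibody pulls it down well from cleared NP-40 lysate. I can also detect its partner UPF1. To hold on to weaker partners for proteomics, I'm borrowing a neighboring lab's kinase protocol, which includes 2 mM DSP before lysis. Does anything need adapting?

**Accepted answer**

Yes, the amount of DSP may need to fall by a factor of a hundred or more. Crosslinking a protein that lives in big RNA-protein assemblies can make it spin out when you clear the lysate, probably as part of a covalent mesh. With an FMRP fragment, expect to lose most of the bait at 0.5–1 mM and to keep it soluble at 1–10 µM. Trying 2, 1, 0.5 and 0.25 mM could just give you four poor extracts. Applying this to Staufen1 is an extrapolation, so treat 10 µM as a first guess and check it as follows.

1. Make DSP fresh at 10 mM (4.04 mg/mL) in anhydrous DMSO. Prepare 100× stocks to give 0.5, 1, 5, 10, 25, 50 and 100 µM, and include DMSO alone.
2. Rinse equally dense cultures and incubate them with DSP in equal volumes of PBS for 30 minutes at room temperature. Add Tris, pH 7.5, to 20 mM and wait 15 minutes.
3. Extract with 1% NP-40, 5% glycerol, 150 mM NaCl, 1 mM EDTA and 25 mM Tris, pH 7.4. Spin, and hold on to the pellet as well as the supernatant.
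4. Run the same cell equivalents of each on a reducing gel, and probe for Staufen1 and UPF1.
5. Plot each protein's pellet signal divided by its supernatant signal. Use the top dose before either ratio clearly rises over the DMSO control. Go below 0.5 µM if that already causes a rise.
6. Make sure the dose accomplishes something, since low-dose DSP is not guaranteed to beat none. Look for upshifted species on a non-reducing gel and compare UPF1 recovery with your plain IP.

Preserve the cell density and reagent per cell when scaling up, and confirm Staufen1 enrichment before submitting samples. Compare three or more replicates with knockout cells crosslinked the same way. Some hits may be indirect or RNA-bridged. Redo the series for a different bait, expression level or lysis buffer.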